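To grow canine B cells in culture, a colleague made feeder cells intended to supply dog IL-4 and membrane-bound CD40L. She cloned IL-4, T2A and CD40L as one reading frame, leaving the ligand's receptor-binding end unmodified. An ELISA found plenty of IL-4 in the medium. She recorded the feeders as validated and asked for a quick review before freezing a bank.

The bank should wait, because IL-4 output cannot vouch for CD40L. A type II ligand encoded behind a secreted protein may barely reach the surface while secretion carries on normally. Make CD40L–T2A–IL-4 the default, even though it adds residues to the binding end, since a native end is useless without display. Compare both versions with separate plasmids by flow cytometry on intact cells and by ELISA, and keep one that supplies both proteins. This advice is extrapolated from mouse 4-1BBL and IL-12, so let the staining decide.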